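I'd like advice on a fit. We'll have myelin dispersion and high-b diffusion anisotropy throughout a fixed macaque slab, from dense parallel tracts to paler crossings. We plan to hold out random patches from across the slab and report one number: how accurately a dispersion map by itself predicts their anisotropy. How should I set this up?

Your predictor varies together with another influence on the signal, and a slope fitted in those circumstances absorbs both effects. Since your crossings have less myelin, the dispersion slope will probably include some density. That misleads people who translate slopes into a tissue parameter, because a small accompanying change in spherical mean suggests extra-axonal space replacing axons.

You are making no such translation. Your test patches come from the same tissue as your training voxels, so whatever dispersion reveals about density is a legitimate part of its predictive accuracy.

Use ordinary regression of anisotropy on dispersion alone, with an intercept. Fit it on the training voxels and report its error on the held-out patches.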